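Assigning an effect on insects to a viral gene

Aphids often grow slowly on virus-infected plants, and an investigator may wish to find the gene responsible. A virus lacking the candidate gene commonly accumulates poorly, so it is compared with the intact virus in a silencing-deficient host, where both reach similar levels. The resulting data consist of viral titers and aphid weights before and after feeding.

Equal growth here cannot clear the gene, because the host mutation may change why aphids grow poorly. Run mock, intact and deletion treatments in both normal and mutant hosts. Record phloem ingestion electrically, and measure growth after transfer to healthy wild-type plants, always against matching mocks. Reduced ingestion with recovery indicates deterrence, undiminished ingestion without recovery indicates toxicity, and other patterns are ambiguous. Then ask which treatment reproduces the mechanism of intact virus in normal plants. If the deletion virus does so at restored titer, the gene is unnecessary as a trigger.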